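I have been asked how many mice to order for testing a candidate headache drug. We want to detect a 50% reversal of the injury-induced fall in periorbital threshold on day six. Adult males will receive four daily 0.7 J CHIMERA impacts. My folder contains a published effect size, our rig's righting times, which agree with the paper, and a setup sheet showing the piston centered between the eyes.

My calculation assumes there will be allodynia to reverse, and that setup sheet puts it in doubt. Between the eyes is well forward of bregma. Bregma hits should lower thresholds substantially, but about 5 mm forward I should expect almost no drop. Our righting times cannot reassure me, because either position delays righting. An effective drug could look useless.

Before ordering, I will check the paper's site, realign to bregma using external landmarks and verify contact with ink. Then I will pilot sham, bregma and our old position at equal energy, fit threshold = sham mean + site effect, and estimate the site difference with a confidence interval. The evidence for this pattern is narrow, so I need local numbers. Grimace around day five and trigeminal Egr1 around day seven will help confirm the phenotype.

If the bregma drop is D and the standard deviation is s, I need approximately n = 16s²/(0.5D)² per arm for 80% power at a two-sided 5% level. Halving D quadruples the order, so I will use a cautious estimate from the site we will actually strike.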